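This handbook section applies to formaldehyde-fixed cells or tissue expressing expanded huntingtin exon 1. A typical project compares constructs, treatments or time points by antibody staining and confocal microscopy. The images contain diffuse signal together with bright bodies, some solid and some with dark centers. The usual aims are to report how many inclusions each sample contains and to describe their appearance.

1. Look up each antibody's epitope. Mixed-segment and C-terminal clones tend to mark rims, while clones against the N-terminal helix's hydrophobic face mark inclusions weakly.
2. Always combine a rim-labeling clone with a pure proline-repeat clone from another host. This matters most, because either alone can miss inclusions, and the latter can reveal interiors.
3. Test several clones, because sharing an epitope does not guarantee equal performance on your material.
4. Stain without retrieval to preserve the differences being compared. Include nonexpressing controls to identify background.
5. Profile both channels through inclusion centers. Classify everything either antibody detects as ringed, filled or unlabeled in each channel, so that neither clone dictates the count.
6. Interpret the pair together. A ring filled by the other antibody suggests differing epitope availability and argues against an impermeable core. Rings with every clone leave penetration, masking and epitope loss undecided.
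7. Avoid inferring amount or fold from brightness, since crowded epitopes probably strengthen binding.

These tendencies are mostly qualitative, so verify them in each new preparation.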